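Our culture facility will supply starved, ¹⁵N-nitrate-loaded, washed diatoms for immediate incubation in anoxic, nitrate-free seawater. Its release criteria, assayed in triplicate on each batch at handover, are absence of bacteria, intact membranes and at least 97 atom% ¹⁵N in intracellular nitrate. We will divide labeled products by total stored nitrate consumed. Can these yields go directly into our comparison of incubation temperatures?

Damage during washing would be a common concern, but membranes are checked at handover. I paused over the ratio, which has one isotope on top and both underneath. Such ratios read low when unlabeled material survives in the source pool. In reloaded diatoms, old nitrate can make up half the store and so halve the apparent yield.

Here, however, the 97 atom% is measured inside the cells, in every batch, as incubation begins. The medium offers no nitrate to dilute it later. Yields will be low by only about 3% of their value at most, and with measured labeling so nearly complete, the correction is negligible. Split each batch across the temperatures and analyze the yields as proposed.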